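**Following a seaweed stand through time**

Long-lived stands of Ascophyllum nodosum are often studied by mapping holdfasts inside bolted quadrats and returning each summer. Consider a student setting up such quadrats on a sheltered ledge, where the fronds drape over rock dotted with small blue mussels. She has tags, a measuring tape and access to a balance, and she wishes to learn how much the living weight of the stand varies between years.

The small mussels are what an experienced shore ecologist would notice. A strong settlement can fill the canopy with shells and fasten its shoots together with byssus. The customary predictor, length times maximum circumference squared, then overstates mass, and clearing the bundle snaps shoots. Its excellent fit to cleaned plants gives no warning of either difficulty.

The student should choose a measurement that survives the worst year. For plants over 10 cm, she records length, L, and the circumference, c, of all shoots 2–3 cm above the holdfast, keeping the tape's height and pull uniform. Some 200 plants from beyond the quadrats, measured alike and weighed clean, supply the equation ln(mass) = a + b ln(L × c). Plants of 2–10 cm get a length-only equation. Predictions are back-transformed with a bias correction and summed per unit area.

Individual estimates are noisier, so quadrat totals deserve more confidence. Support for this precaution is observational, and she can gauge the inflation by taping spare fouled plants before and after cleaning. Where shoots always part freely, maximum circumference remains preferable.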